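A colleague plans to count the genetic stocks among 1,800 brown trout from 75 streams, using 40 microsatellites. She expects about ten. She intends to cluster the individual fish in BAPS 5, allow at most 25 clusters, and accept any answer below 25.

Finishing below the ceiling does not show that the search succeeded. In large, worldwide human microsatellite datasets, such settings can lose about half the clusters. That is not established for trout, but the safeguard is cheap. She should first cluster whole streams and record the best log marginal likelihood. Any grouping of streams is also a grouping of fish, so with identical data and model, that score is attainable. She should then cluster the fish, starting from the stream partition or raising the ceiling, into the high hundreds if necessary, until she matches or beats it.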